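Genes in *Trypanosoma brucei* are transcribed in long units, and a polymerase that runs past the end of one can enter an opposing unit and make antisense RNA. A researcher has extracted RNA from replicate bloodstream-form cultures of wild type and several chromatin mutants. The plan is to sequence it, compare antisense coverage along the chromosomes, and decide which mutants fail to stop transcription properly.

Measured antisense combines a responding fraction f, which rises k-fold, with constant background. The mutant-to-wild-type ratio is therefore fk + (1 − f). With f = 0.02, a fivefold rise reads as 1.08, however deeply you sequence.

Ribosomal RNA depletion recovers 10–100 times more baseline antisense than poly(A) selection, which probably hides the local peaks that selection reveals after base J loss. Yet selection barely registers the broad rise that depletion detects after H4v loss. So make both stranded libraries from every sample, and divide mutant by wild type within each preparation.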